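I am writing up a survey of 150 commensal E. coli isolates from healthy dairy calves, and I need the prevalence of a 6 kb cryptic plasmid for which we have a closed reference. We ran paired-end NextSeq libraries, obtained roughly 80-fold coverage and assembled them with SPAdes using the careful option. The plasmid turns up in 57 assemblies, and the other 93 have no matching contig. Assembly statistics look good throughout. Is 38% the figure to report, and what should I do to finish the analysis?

For now, 38% is a minimum, and the 93 are "not detected in the assembly". SPAdes sometimes loses a complete plasmid, from the final graph as well as the contigs, despite having enough reads to reconstruct it. Expect this for perhaps a few percent of plasmids overall, although the evidence is narrow and yours could fare very differently.

The essential job is to examine the reads of all 93. Append the plasmid reference to each isolate's assembly and map its trimmed reads to that file. Then calculate two values:

Breadth = covered plasmid bases / plasmid length.

Relative depth = median plasmid depth / median chromosomal depth.

Calibrate both on verified positive and negative isolates. Count an isolate as a carrier when breadth approaches one and depth resembles the positives. Reassemble with plasmidSPAdes for supporting evidence, remembering that it can overlook plasmids with chromosome-like coverage. Use PCR on the original extract for patchy or very shallow signals.

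Report (57 + additional carriers) / 150. Describe the clear negatives as "not detected in the reads", since plasmids can also disappear before sequencing.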